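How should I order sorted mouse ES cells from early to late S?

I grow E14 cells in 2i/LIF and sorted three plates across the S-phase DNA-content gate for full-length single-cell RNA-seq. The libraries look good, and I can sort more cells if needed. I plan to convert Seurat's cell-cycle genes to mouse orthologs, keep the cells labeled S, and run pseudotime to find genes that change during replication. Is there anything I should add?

Drop the filter on S labels, because it would probably discard most of your real S-phase cells.

CellCycleScoring assigns G1 whenever the S and G2/M scores are both negative, without any positive evidence. You might expect scores centered on zero and thus a quarter G1. However, control genes are only roughly matched for expression, and in samples like yours more than half can be called G1 despite a good sort. The few S calls tend to be early S, and the few G2/M calls late S.

The suspected cause is a mismatch with the human tumors behind the lists, which converting symbols cannot repair. Progression markers also differ between systems, so derive them in E14:

1. Sort fresh cells across S-phase, plus G1 controls.
2. Lyse each with carboxylic acid magnetic beads to hold the chromatin, and make full-length RNA libraries from the supernatant.
3. Amplify the DNA and sequence about four million reads per cell.
4. Count reads in 40–80 kb bins, going wider if coverage is sparse. Correct against G1 and call replicated bins with a two-state hidden Markov model.
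5. Exclude X, abnormal chromosomes and blacklisted regions, then calculate replication score = 100 × replicated bins / analyzed bins.
6. Keep scores of 10–90%, since the two extremes are hard to tell apart.
7. Fit each gene's log expression against the score with a generalized additive model. Require a false discovery rate of 0.01–0.05 and TPM of at least 1 in at least 20% of cells. Expect a few dozen markers.
8. Build a diffusion map from them and check that it follows the score.
9. Confirm the trajectory in your original plates, where Plk1 should rise along it.

If paired sequencing is out of reach, use recorded DNA content or markers validated in your cell type.

The evidence is limited to very few lines, so your proportions may differ. These markers order cells within S and are not validated for assigning every phase.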